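Failed electrode seals on BeHAPe cells, an engineered human line, look like the fault of bad electrodes. In fact, pipetting and fresh medium make the membranes bulge into blebs, a fragility probably due to an unintended mutation. Gentler preparation partly relieves it.

Similarly, a protein can seem to avoid ribosomes after prolonged treatment with a drug intended to hold them in place. The treatment probably triggers a translation shutdown that alters the association. Both failures arise from how living cells take their preparation.

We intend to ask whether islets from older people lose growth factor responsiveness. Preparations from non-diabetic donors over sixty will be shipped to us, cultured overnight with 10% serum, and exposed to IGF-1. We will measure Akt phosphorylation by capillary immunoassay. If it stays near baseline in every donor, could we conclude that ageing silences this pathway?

Isolation, shipment and culture occupy the position of the pipette and the drug. They could push responsiveness down, and age would get the blame. Unlike those steps, they cannot be softened much at our bench, so we must probe the block itself.

Non-diabetic human islets can arrive resistant to insulin and IGF-1, partly through persistent mTOR/S6K1 feedback, perhaps provoked by handling. This is not found consistently across labs. Before interpreting a flat result:

1. Include younger donors handled identically.
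2. Treat 150 islets per condition for 90 minutes with vehicle, 100 ng/mL IGF-1, MSDC-0160, or both. Pilot this mTOR-damping drug at 10, 20 and 50 µM.
3. Confirm that phospho-S6 falls, or revisit the dose.
4. Measure Thr308 and Ser473 against total Akt. Read a rescue as evidence of a reversible block, without assuming that the donor had it in life.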